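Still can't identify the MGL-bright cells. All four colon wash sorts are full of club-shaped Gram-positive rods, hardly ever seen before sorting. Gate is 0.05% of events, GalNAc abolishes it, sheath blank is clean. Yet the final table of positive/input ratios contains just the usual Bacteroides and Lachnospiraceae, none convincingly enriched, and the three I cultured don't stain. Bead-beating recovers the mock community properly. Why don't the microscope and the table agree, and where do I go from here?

My bet is that the rods were sequenced, then dropped from the table. At 0.05% of events they could have zero input reads, making their ratio undefined, or fall below an abundance filter. The usual taxa would be passengers, which fits your non-staining isolates.

1. Open the unfiltered counts and rank by abundance in the positive fractions alone. Look for variants shared by all four sorts but scarce or absent in input and blanks. List those with no input reads separately, unscored, since a pseudocount would dictate their ratio.
2. If nothing fits, trace losses through contaminant removal, taxonomy filters, merging and length trimming. Corynebacterium and Cutibacterium fit the shape and often appear on contaminant lists. Bifidobacterium is also plausible.
3. If the rods are absent even from raw reads, suspect primer mismatch, which your mock only tests for its own members. Common V4 primers miss Cutibacterium, and 27F underrecovers bifidobacteria. Reamplify leftover DNA with another pair, such as V3-V4.

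Once you have a name, choose a medium to suit it, even if it looks like a skin or environmental contaminant, since those can bind specifically too. Failing that, sort bright cells directly onto prereduced blood agar, incubate anaerobically for 7 to 14 days alongside an aerobic plate, and pick by Gram stain for MALDI. Colistin and nalidixic acid help suppress Gram-negative competitors. Confirm isolates by MGL staining in calcium-containing buffer, requiring inhibition by 100 mM GalNAc and, separately, 10 mM EGTA. Calling a binder a colon resident takes independent evidence, such as targeted qPCR on the original washes.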